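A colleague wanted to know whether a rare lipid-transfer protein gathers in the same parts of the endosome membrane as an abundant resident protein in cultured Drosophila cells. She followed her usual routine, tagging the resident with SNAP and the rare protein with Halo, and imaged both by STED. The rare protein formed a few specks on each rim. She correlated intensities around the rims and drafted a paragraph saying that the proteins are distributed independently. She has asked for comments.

Her images support a location on endosomes, but they cannot establish independence. With few copies, incomplete labelling and few photons per STED spot, chance largely determines where specks appear. Such noise pushes Pearson's r towards zero even when two proteins share a distribution. Averaging more endosomes would only make the weakened estimate more precise.

Giving the better tag to the weaker protein was understandable, but it does not supply more molecules. She should put Halo on the resident protein, where its usually denser labelling gives a good STED contour. The rare protein should become a GFP fusion, recorded confocally before the STED scan. After checking registration, she can sample both channels along each contour, calculate r and compare it with circularly shifted profiles. GFP intensity belongs beside every coefficient, and the present images can remain as evidence of location.

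This recommendation comes from signal quality seen in yeast, so she should first check that her dimmest cells give reproducible GFP profiles. Any conclusion will apply at confocal resolution, to endosomes larger than about 250 nm.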